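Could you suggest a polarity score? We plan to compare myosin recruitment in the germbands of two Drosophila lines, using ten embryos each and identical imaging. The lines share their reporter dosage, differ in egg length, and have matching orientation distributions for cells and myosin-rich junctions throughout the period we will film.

Reporter level might worry people, but yours is matched.

Comparing differently shaped specimens does raise the question of whether a second trait enters the score. In ion-conductance microscopy, differences in surface charge masquerade as height, although uniformly charged samples need no correction. In embryos, a pull can rotate myosin-rich junctions towards an axis and mimic recruitment. Reports conflict, so that needs checking wherever orientations differ. Your distributions match, so alignment favours neither line.

Use the ordinary projected score. Synchronise movies to extension onset, and fit each cell's junction intensities as m + a·cos2θ + b·sin2θ, measuring θ from the anteroposterior axis. Average −a within each embryo, and compare the lines with embryos as replicates.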